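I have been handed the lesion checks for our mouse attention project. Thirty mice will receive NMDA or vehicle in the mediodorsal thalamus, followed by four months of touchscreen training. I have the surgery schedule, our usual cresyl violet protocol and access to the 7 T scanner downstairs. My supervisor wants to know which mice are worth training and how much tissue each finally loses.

These are two questions, so I need two measurements.

For selection, I will take T2-weighted images one hour after infusion. Waiting gains nothing, because at 7 T the bright region should already be clear and at its largest, while vehicle leaves almost none. I will multiply summed bright areas by slice spacing and treat little or no signal as probable failure. I cannot report that figure as damage, since it runs about five times too large and varies too much between animals to correct.

For size, our usual stain worries me. It labels glia, which blur the border, so low-power tracing would miss about half the lesion, and probably more after four months. I will use NeuN, with mouse-on-mouse blocking if needed. From a random start, I will outline the neuron-free zone, gliosis included, on every fourth 40 µm section, then multiply summed area by 0.16 mm.

These expectations come from rats, and results differ between labs. I will check pilot scans, including vehicle controls, against histology before choosing an exclusion cutoff.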